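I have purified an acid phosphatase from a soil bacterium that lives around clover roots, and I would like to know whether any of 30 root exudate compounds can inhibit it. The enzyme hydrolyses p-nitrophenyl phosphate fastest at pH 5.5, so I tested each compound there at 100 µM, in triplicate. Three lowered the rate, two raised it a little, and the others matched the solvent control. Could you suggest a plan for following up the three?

Retest all 30 compounds at pH 5.5 and pH 8 before narrowing the list. A ligand can look inactive, or even stimulate, at an acid phosphatase's optimum yet inhibit in mild alkali, so your 27 rejects may include real inhibitors.

Use acetate and Tris buffers with matching salt and magnesium, keeping compounds at 100 µM. Expect slower turnover at pH 8, and add time or enzyme until you have a measurable, linear rate. Stop timed 60 µL samples in 100 µL of 3 M NaOH, because nitrophenol colour depends on pH, and read at 405 nm. Subtract enzyme-free blanks and divide each rate by the solvent control at the same pH.

Keep anything that reproducibly inhibits beyond control scatter in either condition, and never average the two. Give both stimulators a dose series across pH. Confirm hits by varying substrate and inhibitor at the inhibitory pH, then repeat in a second buffer.

Evidence for outright reversal is thin, so the paired plates are your check on whether this enzyme shows it.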